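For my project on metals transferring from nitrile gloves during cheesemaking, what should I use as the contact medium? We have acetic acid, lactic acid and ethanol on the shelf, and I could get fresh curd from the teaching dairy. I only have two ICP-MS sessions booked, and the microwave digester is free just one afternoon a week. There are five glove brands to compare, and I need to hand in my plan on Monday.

Use both dilute lactic acid, the main acid in curd, and 50% ethanol, the usual dairy simulant. Acid usually extracts more zinc and aluminium, but some rubbers release far more lead or nickel into ethanol, so judge each element by its higher result. Neither needs digestion. I'd make the acid 1%, which is considerably more acidic than curd. Choose 3% acetic acid in its place if comparison with published migration tests matters more.

1. Test three gloves per brand in each liquid, exposing only the outside. Turn each inside out, add 100 mL, and support it in a clean, covered beaker for 30 minutes at 40 °C. Record the wetted area, and don't prewash unless the cheesemakers do.

2. In the first session, run those 30 extracts, plus three blanks and two spikes per liquid, acidified to 2% nitric acid with matching standards. Dilute the ethanol solutions tenfold with 2% nitric acid (never add concentrated), sonicate at 70 °C for 90 minutes to evaporate the ethanol, and restore the volume. Measure zinc, lead, cadmium, aluminium and nickel, and report µg/dm². Have tenfold and hundredfold dilutions ready, as zinc will probably dominate.

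3. Both liquids only approximate curd, so use the second session for curd handled with the highest and lowest releasing brands, in triplicate. With three untouched portions, two blanks and a spike, that makes twelve digestions of about 0.5 g, which should fit one afternoon if your rotor allows.

Curd is naturally rich in zinc, which may hide a small transfer, so handle a small portion with plenty of glove contact and take everything from one batch. If the digester falls through, use session two for successive extractions instead.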